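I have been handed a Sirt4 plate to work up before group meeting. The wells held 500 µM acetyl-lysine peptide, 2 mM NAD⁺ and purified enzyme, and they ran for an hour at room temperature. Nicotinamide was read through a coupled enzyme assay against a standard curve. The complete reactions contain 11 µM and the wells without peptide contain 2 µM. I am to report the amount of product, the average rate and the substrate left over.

I should subtract the blank and count one deacetylated peptide for each nicotinamide released.

When would that be unsafe? Nicotinamide comes off before the acyl group does, so a peptide can stimulate NAD⁺ hydrolysis and still leave the enzyme modified. Sirt4 does this with hydroxymethylglutaryl peptide, for which a one-to-one conversion overstates product roughly 2.5-fold, even after blank subtraction. My wells contained acetyl peptide, though. With that substrate, Sirt4's nicotinamide release and deacetylation agree, and applying a factor meant for another acyl group would only make my answer too low.

The net nicotinamide is 11 − 2 = 9 µM, so I have 9 µM deacetylated peptide. Over 60 minutes, that gives an average rate of 0.15 µM per minute. The remaining substrate is 500 − 9 = 491 µM, which corresponds to 1.8% conversion. Such modest turnover is reasonable, since Sirt4 is a weak deacetylase.

I will put those values on the slide with the reaction conditions and state that they come from blank-corrected nicotinamide release.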